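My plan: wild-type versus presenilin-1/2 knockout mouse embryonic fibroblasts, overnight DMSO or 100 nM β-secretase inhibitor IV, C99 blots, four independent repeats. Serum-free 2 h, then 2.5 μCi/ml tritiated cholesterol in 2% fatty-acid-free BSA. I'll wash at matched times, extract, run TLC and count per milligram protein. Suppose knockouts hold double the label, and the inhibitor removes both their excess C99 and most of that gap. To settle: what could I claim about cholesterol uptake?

The chemical amount of cholesterol in this label is tiny. Assuming a typical specific activity of roughly 50 Ci/mmol and no unlabelled carrier, 2.5 μCi/ml is about 50 nM, or 20 ng/ml. That bears on whether supplying cholesterol could itself create the difference between the lines. To do so, it would have to enlarge the cellular pool enough to alter membranes or sterol feedback. Fibroblasts contain roughly 20 μg of cholesterol per milligram of protein, so a well holding a few tenths of a milligram has several micrograms. Even complete uptake from a millilitre of medium would add around 1% or less. The label is a tracer, and the serum withdrawal, BSA and washes are shared by all four groups.

Twice the label per milligram, reproduced across four repeats, would therefore mean that the knockouts have about twice the net uptake of extracellular cholesterol over the labelling period. TLC will show how much of it remains free and how much has been esterified.

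The inhibitor arm connects this to APP processing. Without presenilins, γ-secretase cannot clear C99, while inhibiting β-secretase stops new C99 from being made. Treated knockouts still lack presenilins and are still the same cell line, yet they lose both their excess C99 and most of their excess label. A fixed clonal difference or an unrelated presenilin function would not be expected to reverse in that way.

I could claim that presenilin loss roughly doubles net uptake of albumin-delivered free cholesterol in these fibroblasts, and that most of the increase depends on β-secretase activity, supporting accumulated C99 as the driver. I will plot all four groups with the individual repeats, test the genotype-by-inhibitor interaction and show the matching C99 blots alongside.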